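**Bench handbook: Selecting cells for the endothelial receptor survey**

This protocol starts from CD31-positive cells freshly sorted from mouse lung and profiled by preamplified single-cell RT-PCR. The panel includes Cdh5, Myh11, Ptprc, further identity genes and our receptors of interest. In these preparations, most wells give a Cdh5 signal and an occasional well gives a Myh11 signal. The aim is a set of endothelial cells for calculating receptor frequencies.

Use ordinary presence-based exclusion. It becomes a problem when nearly all candidates carry weak Myh11, as can happen in cells from the muscle-rich aorta. These cells come from lung and only occasionally show Myh11, so there is no widespread background to accommodate.

1. Keep visually verified single cells expressing Gapdh and Hprt, because clumps and poor lysates distort frequencies. Use intron-spanning assays to avoid counting genomic DNA.
2. Express each signal as 2^(24 − Ct) for a detection limit of 24, with nondetects at zero, so that all wells are treated consistently.
3. Require Cdh5, and remove every cell with detectable Myh11 or Ptprc, because sorting lets some muscle cells and leukocytes through.
4. Check that the remainder generally express Gpr116 and Eltd1, with little or no Lgr6 or Mrgprf, so that identity has independent support.
5. Record how many cells each marker removes, to catch an unusual preparation. Expect to keep about four in five at lineage filtering, and investigate if one rule removes most.

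Then calculate receptor frequencies from the retained cells.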